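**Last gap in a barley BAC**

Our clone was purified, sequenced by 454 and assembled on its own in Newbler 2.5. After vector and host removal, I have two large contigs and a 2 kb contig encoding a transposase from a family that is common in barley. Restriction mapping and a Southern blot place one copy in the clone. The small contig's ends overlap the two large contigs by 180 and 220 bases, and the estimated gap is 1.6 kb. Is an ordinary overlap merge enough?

**Best answer**

Yes, it is. Transposase contigs need special handling when reads from several copies have been assembled into one sequence. That sequence can finish in DNA flanking a single copy, leaving a tip that must be trimmed before it fits at the other sites.

What counts is the number of copies in the DNA you assembled. Your BAC was assembled alone and contains one. The copies elsewhere in barley contributed no reads, so they cannot have affected the contig's ends.

Check the orientation, require close agreement through to the ends in both overlaps, and merge so that each shared stretch appears once. You will add 2,000 minus 180 minus 220 bases, or 1.6 kb, as predicted. Map the reads back to see that they cross both junctions without clipping or a drop in coverage. You can also compare a predicted digest of the finished insert with your restriction map.

Should either overlap contain a substantial disagreement, leave that join open and check for low-quality sequence, leftover adapter or misassembly.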